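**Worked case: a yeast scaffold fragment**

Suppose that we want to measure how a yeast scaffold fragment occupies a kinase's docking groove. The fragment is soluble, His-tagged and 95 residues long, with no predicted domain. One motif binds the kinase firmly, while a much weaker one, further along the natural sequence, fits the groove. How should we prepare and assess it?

Two contacts must form together, so their arrangement matters. Preparations that disrupt a supporting shape tend to understate binding. A nanobody that recognises paired histone proteins, for instance, can miss both when they are offered singly.

Here the support may be local structure between the motifs. Harsh extraction could leave the firm contact working and the groove largely empty, suggesting wrongly that the groove is unimportant.

Apparently disordered fragments may not regain their working conformation when denaturant is removed. This is only a suspicion for our scaffold, borrowed from one other protein pair, but it favours native purification. Lyse cold and avoid urea, guanidine and heat. Then titrate the fragment against a fluorescent groove-specific probe, comparing it with a weak-motif deletion prepared identically, since overall affinity could conceal a defect.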